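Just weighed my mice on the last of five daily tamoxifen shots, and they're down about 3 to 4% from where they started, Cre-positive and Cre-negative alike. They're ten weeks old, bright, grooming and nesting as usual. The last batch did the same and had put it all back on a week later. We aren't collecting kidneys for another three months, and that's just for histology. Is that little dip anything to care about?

No, that's an ordinary dip for a five-day tamoxifen course. Tamoxifen takes the edge off their appetite, and daily handling and oil injections add a little to that. Seeing it equally in the Cre-negatives points to the dosing rather than your deletion, and 3 to 4% is only about a gram, not much more than a mouse fluctuates over a day. With bright, nesting animals and a previous batch that bounced back, I wouldn't change anything.

It won't matter for kidney histology three months from now, either. That's a generous washout, and your tamoxifen-treated Cre-negatives are the right comparison.

Record today's weights and weigh them again in two or three days and at a week, at about the same time of day. They may stay flat or slip slightly for a day or two before climbing, since the drug takes a while to clear. A few moistened pellets on the cage floor are fine if you'd like to help them along, provided every cage gets the same.

I'd only ask the vet to look if one approached 10% loss (or your protocol's action limit), was still losing after a week, or became hunched, quiet or swollen in the belly. Otherwise, carry on as planned.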